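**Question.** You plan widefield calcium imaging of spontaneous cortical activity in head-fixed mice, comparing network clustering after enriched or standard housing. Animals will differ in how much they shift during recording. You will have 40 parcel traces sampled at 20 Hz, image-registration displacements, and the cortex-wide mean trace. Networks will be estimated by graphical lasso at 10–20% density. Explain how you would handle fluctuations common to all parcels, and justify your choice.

**Model answer.** A widespread fluctuation has to be separated from pairwise relationships by a method that favours sparse solutions. Partial correlation appears to offer this free, since each pair is conditioned on all other variables. Once coefficients are penalised, however, conditioning need not equal subtraction, and the common component may be only weakly accounted for.

Treating the mean trace as a 41st parcel could therefore leave movement-related structure in the graphs. If housing affects restlessness, that structure could be mistaken for cortical reorganisation.

The warning comes from limited human fMRI evidence, for which shrinkage is only a proposed explanation. Motion dependence there is prominent at about 5–25% density and fades in denser graphs. It is unaffected by a global node but reduced by global regression before fitting. Whether calcium imaging behaves likewise must be tested.

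I would regress each parcel on the mean trace and estimate networks from the residuals. For comparison, I would fit the original parcels with and without the mean as a node. At matched densities spanning 2–50%, I would correlate clustering with displacement and bootstrap the differences over mice. Successful removal should weaken that correlation. Because the mean also contains real neural activity, I would report the housing effect both with and without regression.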